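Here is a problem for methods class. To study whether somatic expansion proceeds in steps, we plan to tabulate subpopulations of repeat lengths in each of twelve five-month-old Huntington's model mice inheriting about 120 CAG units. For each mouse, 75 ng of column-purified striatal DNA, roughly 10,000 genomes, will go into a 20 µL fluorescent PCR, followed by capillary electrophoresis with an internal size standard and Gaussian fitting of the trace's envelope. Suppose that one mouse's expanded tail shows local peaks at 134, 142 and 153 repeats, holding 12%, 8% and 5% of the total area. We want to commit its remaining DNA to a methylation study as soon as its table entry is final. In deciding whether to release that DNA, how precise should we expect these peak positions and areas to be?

We could start with counting error. If 10,000 genomes each contribute one mutant allele, the standard error on 12% is √(0.12 × 0.88/10,000) = 0.32 percentage points, and on 5% it is √(0.05 × 0.95/10,000) = 0.22 points. With an internal standard making sizing repeatable to about one repeat, the entry looks very precise.

But we loaded that many genomes, and we don't know how many founded the product. Long, GC-rich repeats fold and copy inefficiently, and molecules that succeed early keep their lead until the reaction plateaus. If, for illustration, only 1% contributed effectively, our smallest peak would represent 10,000 × 0.01 × 0.05 = 5 molecules, with a relative error of 1/√5, or 45%. A smooth tail could then acquire bumps by chance.

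Does anything exclude that? Column purification makes inhibition unlikely, but doesn't establish that the repeats amplify well. The size standard controls only electrophoresis, and a strong signal can come from few founders. Reinjecting the product would simply reproduce any PCR accidents, while the other eleven mice would confound them with biological variation.

Even with plentiful founders, stutter spreads each length downward, shorter templates outcompete longer ones, and overlapping Gaussians trade area and position. Our fit's error bars therefore cannot tell us whether these subpopulations exist, and spurious peaks would look just like the steps we are seeking.

We should hold the DNA until three independent PCRs from that extract, at the same input and fitted separately, show whether the peaks recur, and take our precision from their spread. We should expect the main mode and overall tail fraction to be fairly stable, while the minor peaks may move several repeats, change substantially in area or vanish. We can't yet say that they will, but we can be confident that one trace cannot finalize the entry.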